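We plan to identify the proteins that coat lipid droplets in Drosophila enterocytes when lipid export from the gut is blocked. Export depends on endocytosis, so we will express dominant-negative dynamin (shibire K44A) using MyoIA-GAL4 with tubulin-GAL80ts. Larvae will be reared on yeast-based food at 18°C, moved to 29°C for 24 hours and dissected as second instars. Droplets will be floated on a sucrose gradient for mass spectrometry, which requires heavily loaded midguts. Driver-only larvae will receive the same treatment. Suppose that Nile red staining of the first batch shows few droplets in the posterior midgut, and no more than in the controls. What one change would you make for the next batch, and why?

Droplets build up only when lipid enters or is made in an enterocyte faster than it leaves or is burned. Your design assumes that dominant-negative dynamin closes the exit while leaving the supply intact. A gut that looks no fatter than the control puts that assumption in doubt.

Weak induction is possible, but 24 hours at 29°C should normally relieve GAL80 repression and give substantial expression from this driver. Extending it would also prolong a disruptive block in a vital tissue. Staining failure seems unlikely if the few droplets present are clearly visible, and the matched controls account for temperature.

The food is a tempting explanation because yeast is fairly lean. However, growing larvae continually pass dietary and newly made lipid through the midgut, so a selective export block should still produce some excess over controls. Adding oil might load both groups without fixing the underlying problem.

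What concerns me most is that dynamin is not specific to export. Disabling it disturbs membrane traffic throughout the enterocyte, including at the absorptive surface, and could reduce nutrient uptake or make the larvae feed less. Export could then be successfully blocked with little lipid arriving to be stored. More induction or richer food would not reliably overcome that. Would less induction overcome it? General damage to a tissue often takes time to develop, while a step that directly requires dynamin should fail promptly. There may be an interval in which the larvae still absorb food but cannot export its lipid. Once supply dwindled, a cell that continued to burn fat could erase the evidence of that interval.

Whether such a window exists, and how full the gut becomes, cannot be worked out from these facts. Limited experimental evidence with dominant-negative dynamin suggests that enterocytes tend to accumulate large droplets within several hours and lose most of them by 24 hours. Reduced uptake might cause that reversal, but it has not been established.

My one change would therefore be to dissect after about six hours at 29°C, timing the shift so that the larvae are second instars at harvest. Stain some siblings alongside identically treated controls to verify heavy loading before floating the droplets. I am fairly confident that the first batch was simply collected after retention had passed, although the precise peak may differ on your food.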